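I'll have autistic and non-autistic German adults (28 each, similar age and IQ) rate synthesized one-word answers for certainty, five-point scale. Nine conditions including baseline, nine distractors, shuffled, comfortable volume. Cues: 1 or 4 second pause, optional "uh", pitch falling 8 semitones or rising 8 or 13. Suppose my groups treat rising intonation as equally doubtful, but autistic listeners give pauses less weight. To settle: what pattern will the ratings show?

A certainty rating reflects both hearing a cue and interpreting it, so poorer hearing or pitch perception could imitate a difference in interpretation. However, movements of 8 or 13 semitones far exceed ordinary discrimination thresholds, and distinguishing one second of silence from four requires little acuity at a comfortable volume. A pitch deficit would also weaken the intonation effect, which is here equal between groups.

The bottom of the scale could hide a difference. If a rise plus "uh" already brings ratings near the minimum, a pause can lower them little further. That would compress the gap for combined cues while leaving it visible for pauses alone. If pause weighting did not differ, lengthening the pause would produce similar drops in both groups.

Under the stated supposition, both groups should rate the short-pause, falling baseline as most certain and lower their ratings similarly for rising pitch. The four-second pause should lower autistic listeners' ratings less, so they will rate long-pause answers as more certain than non-autistic listeners do. The pattern is a group-by-pause interaction with little or no group-by-intonation interaction, clearest with falling pitch and no "uh". No group difference for "uh" itself follows from the supposition.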